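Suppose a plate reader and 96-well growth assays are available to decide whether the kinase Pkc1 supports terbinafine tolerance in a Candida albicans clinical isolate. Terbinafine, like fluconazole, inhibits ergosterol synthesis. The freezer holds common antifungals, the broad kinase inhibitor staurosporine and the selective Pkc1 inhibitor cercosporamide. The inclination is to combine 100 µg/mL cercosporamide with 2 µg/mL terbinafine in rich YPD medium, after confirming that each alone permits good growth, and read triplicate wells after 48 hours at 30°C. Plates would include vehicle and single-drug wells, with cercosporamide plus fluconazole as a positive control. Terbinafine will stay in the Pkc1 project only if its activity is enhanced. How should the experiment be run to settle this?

A negative result would remove terbinafine from the project, so could the combination fail even if Pkc1 matters? Cercosporamide at 100 µg/mL is about 300 µM, while terbinafine at 2 µg/mL is about 7 µM. That is a huge dose for a potent kinase inhibitor, suggesting that little reaches its target in YPD and that inhibition may be partial. The remaining activity might suffice under one drug but not another.

Can I assume the compounds ignore each other in the well? Cercosporamide is an acidic polyphenol and terbinafine is a greasy amine, so ion pairing or coaggregation is plausible. With a roughly fortyfold excess, just over two percent of the cercosporamide could tie up all the terbinafine at one-to-one binding. Even weak association, with a dissociation constant of 300 µM, would halve the free drug. Since terbinafine already permits good growth, that loss could cancel real sensitisation.

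Would the controls reveal this? Single-drug wells contain no mixture. Fluconazole is much more polar and essentially uncharged, so it could give a perfect positive control while the terbinafine pairing failed. Sharing a pathway does not mean sharing solution chemistry. I therefore want a structurally unrelated inhibitor, and staurosporine works at around micromolar concentrations or below, leaving no large excess to sequester terbinafine.

Does its broad activity disqualify it? It weakens attribution to Pkc1, but a provisional positive only keeps terbinafine under study, whereas a false negative ends the work. General toxicity worries me little, because inhibitor-only wells would expose it.

Run the planned plate with a parallel staurosporine arm, titrated to a dose that permits good growth alone and given the same controls. I cannot say interference is likely, but it is credible enough that cercosporamide should not decide alone. Enhancement with both would strongly support Pkc1, and enhancement with just one would keep terbinafine in provisionally. Drop it only if neither enhances it while both enhance fluconazole.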